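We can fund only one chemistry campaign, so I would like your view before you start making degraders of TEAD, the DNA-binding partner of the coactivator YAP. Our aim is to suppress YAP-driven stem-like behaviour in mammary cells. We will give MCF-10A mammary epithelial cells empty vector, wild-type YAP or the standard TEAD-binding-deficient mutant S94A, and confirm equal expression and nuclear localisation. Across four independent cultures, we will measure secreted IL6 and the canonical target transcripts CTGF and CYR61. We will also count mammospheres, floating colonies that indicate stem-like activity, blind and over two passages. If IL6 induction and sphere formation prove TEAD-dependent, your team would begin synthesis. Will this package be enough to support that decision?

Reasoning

Sphere counts can be inflated by clumping or brief survival in suspension, but blind scoring over two passages and four independent cultures makes a large artefact unlikely. A mutant could also fail simply because it is scarce or stuck in the cytoplasm. Matching expression and nuclear localisation deals with that.

The harder question for me is what a failure of S94A would mean. The substitution alters a surface on YAP, while a degrader removes TEAD. Those are equivalent only if that surface serves no other relevant partner. YAP also cooperates with factors such as SRF and AP-1, and I cannot assume that the mutation spares those interactions. If IL6 depended on another partner needing the same surface, S94A would lose both IL6 induction and sphere formation, yet destroying TEAD could leave them intact. Would CTGF and CYR61 expose this? They would fall in either case, because TEAD binding is lost in either case. They confirm the intended defect without showing that it caused the phenotype.

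Even if TEAD is the right partner, removing it could differ from uncoupling YAP. TEAD also binds the corepressor VGLL4, so degradation would lift repression as well as activation, and some targets might stay on. The mutant leaves TEAD in place and cannot reveal that. Both gaps call for the same experiment, which would cost little beside a chemistry campaign.

I am fairly confident that the package alone is insufficient, although TEAD may well prove the right target. Before synthesis, I would deplete TEAD1 to TEAD4 together in the wild-type YAP cells, since the paralogues can cover for one another, and repeat the IL6 and sphere assays. Confirm depletion by protein loss and falling CTGF and CYR61, and check specificity by restoring a knockdown-resistant TEAD. If IL6 and spheres fall and are then rescued, we should start making degraders. If they persist despite good depletion, I would hold the money, whatever S94A shows.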